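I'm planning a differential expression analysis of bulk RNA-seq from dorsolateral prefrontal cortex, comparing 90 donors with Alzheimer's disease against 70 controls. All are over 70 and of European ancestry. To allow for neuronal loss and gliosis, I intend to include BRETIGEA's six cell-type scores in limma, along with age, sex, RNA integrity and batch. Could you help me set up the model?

One of your six scores is for oligodendrocyte progenitors (OPCs), and your tissue is aged cortex. There, BRETIGEA's OPC markers have a median pairwise correlation near 0.1, against roughly 0.4–0.8 for the other types. You will get an ordinary-looking OPC column, but fitting it gives you no assurance that OPCs are controlled for.

Build the model around neurons, astrocytes, oligodendrocytes, microglia and endothelial cells, plus your donor and technical covariates. If you want OPCs too, test them first:

1. For each type's top 100 markers, calculate the median pairwise Pearson correlation across donors. Repeat with random genes matched for expression.
2. Estimate composition 100 times, each time drawing 25 of every type's top 250 markers at random. Correlate the estimates between draws.
3. Require OPC marker correlations of about 0.4, well above random, and stability like that of the other types.

Omitting the score leaves real OPC changes unmodelled, and has not been shown to improve differential expression results. Because the score is unreliable, use the other five unless OPCs meet both requirements.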